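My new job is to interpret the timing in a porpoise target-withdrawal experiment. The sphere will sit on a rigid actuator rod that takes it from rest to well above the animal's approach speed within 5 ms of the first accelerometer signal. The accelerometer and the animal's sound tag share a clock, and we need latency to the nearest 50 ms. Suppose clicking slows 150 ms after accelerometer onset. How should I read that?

I would distrust that number if the sphere were on a slack line, where the accelerometer can register motion about 100 ms before the echo range reverses. The animal's first cue could then lie anywhere in a sizeable gap. Our rod, however, has the sphere outrunning the porpoise within 5 ms. Onset, first echo change and reversal all fall within a tenth of the precision we need, so choosing among them cannot matter. I will time from accelerometer onset and read the result as a latency of about 150 ms.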